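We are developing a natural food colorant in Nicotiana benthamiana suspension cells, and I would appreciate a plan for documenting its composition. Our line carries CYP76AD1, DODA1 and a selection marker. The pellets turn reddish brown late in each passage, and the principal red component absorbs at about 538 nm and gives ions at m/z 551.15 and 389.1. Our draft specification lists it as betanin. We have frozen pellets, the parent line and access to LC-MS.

First obtain a gomphrenin I standard as well as betanin, because retention time against both will decide what belongs on the specification. You can isolate gomphrenin I from Gomphrena globosa flowers and use beetroot extract to place betanin and isobetanin. All three fit the ions and absorbance you describe.

Your line relies on a native glucosyltransferase. In leaves of this species, the expected main betacyanin is then gomphrenin I, probably because a host enzyme attaches glucose at position 6 of betanidin. Betanin requires position 5. The evidence is sparse, the enzyme is unknown and cultured cells may differ from leaves, so test your material as follows.

1. Collect several flasks at several culture ages, since the mixture may shift. Include the parent line as a blank. Also prepare a control expressing both genes plus a betanidin or cyclo-DOPA 5-O-glucosyltransferase, which should contain betanin with essentially no gomphrenin I.
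2. Grind the pellets frozen. For each milligram, add 10 microliters of 50% methanol with 1 mM ascorbic acid and 0.5% formic acid, keeping everything on ice.
3. Begin with a 20-minute C18 gradient from 2 to 22% acetonitrile in 0.1% aqueous formic acid. Proceed only once the standards are resolved.
4. Follow the glucosides at m/z 551.1 and betanidin at 389.1. Your 389 ion is probably a fragment if it elutes with 551, and betanidin itself may be undetectable. Record 470 nm and m/z 340.1 too, because yellow vulgaxanthin I could affect your shade.
5. Assign each peak by retention time. Then spike one aliquot with betanin and another with gomphrenin I. The correct standard increases the peak without producing a shoulder or doublet.

If gomphrenin I matches, either amend the specification or add a 5-O-glucosyltransferase to the production line to obtain betanin.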